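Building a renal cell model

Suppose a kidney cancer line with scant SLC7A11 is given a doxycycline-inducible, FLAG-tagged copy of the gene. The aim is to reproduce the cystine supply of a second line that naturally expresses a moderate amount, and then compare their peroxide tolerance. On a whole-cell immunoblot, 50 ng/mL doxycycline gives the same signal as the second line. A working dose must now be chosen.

Expect that dose to fall short. Even modest amounts of transgenic SLC7A11 tend to transport less cystine than equal amounts of endogenous protein, probably because other transporters compete for the SLC3A2 needed for surface delivery.

Titrate doxycycline upward and measure linear-range [14C]cystine uptake in unstressed cells, alongside the parent and reference. Calculate fold uptake as background-corrected counts per cell divided by the parental value. Adopt the dose that reproduces the reference's fold uptake, although its band will probably be darker. The gap is known from few lines, so measure it in each model.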